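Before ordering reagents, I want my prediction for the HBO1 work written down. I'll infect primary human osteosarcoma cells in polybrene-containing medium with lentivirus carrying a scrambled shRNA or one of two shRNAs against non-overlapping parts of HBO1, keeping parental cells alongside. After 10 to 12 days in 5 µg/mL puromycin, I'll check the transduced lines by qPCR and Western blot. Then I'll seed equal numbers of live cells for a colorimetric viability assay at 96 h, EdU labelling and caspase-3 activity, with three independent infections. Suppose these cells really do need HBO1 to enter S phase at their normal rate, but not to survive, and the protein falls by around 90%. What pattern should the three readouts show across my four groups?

The prediction follows from what each assay measures. EdU reports the fraction of cells making DNA during the pulse, caspase-3 reports apoptosis, and a colorimetric viability assay reports total metabolic activity, which mostly tracks cell number. Slower S-phase entry therefore lowers the viability signal even when nothing dies. As a rough illustration, lengthening the doubling time from 36 to 60 hours gives about threefold growth over 96 hours instead of sixfold, halving the signal.

Off-target silencing could add toxicity or slow growth independently of HBO1. To produce a misleading shared pattern, however, two unrelated sequences would need to cause similar unintended effects that the scrambled control lacks. That is unlikely, and an effect peculiar to one hairpin would appear as disagreement between them. Selection could also favour cells with weak knockdown, but a 90% loss measured after puromycin leaves few such cells, too few to erase the difference within four days.

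The expected pattern is that parental and scrambled cells look alike in all three assays, while both HBO1 shRNA lines show a clearly lower EdU-positive fraction and a lower 96-hour viability signal. Caspase-3 activity should remain near baseline in all four groups when expressed per cell or per unit protein, although raw activity per well may be lower in the knockdowns because they contain fewer cells. The two hairpins should agree in direction and be broadly similar in magnitude. The reduced viability signal should be recorded as slower proliferation, without increased apoptosis.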